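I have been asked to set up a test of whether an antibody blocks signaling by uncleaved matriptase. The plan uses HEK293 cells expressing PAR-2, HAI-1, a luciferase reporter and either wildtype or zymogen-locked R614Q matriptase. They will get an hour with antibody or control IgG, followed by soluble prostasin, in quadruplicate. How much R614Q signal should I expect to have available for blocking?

One participant normally sits on a membrane, and I would be delivering it in solution. Surroundings can add contacts or hold molecules in a productive position, and an interaction deprived of them often looks feebler than it is. I remember that a mutant of the gene activator EWS/FLI can barely work on an isolated DNA repeat, yet work fully on the promoter containing it, possibly with help from neighbouring factors. The normal protein works on both, so it gives no warning.

My weakened protein is the zymogen, and my stripped-down setting is prostasin without its anchor. That suggests too little signal, and an antibody that I couldn't evaluate.

For this pair, the outcome is known. R614Q stays at background with soluble prostasin even while wildtype responds, but roughly matches wildtype when active, anchored prostasin is coexpressed. It probably needs its partner in the same membrane. I will therefore cotransfect 100 ng of full-length prostasin plasmid per well of a 24-well plate, keep HAI-1 plasmid at 100 ng, and add no prostasin protein; because signaling will then be continuous, antibody or control IgG must be present from transfection onward rather than for just an hour. Before spending any antibody, I will check that R614Q signals above dead S805A matriptase.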